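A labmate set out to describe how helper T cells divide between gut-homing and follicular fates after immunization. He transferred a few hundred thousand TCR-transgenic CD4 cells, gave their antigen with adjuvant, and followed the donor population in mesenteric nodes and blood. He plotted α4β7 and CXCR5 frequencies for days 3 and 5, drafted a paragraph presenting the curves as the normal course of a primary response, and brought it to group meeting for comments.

Large transfers can exaggerate early gut homing. When OT-II cells respond to intraperitoneal ovalbumin and poly(I:C), starting with 50,000–200,000 cells produces a greater α4β7+ share in day 3 mesenteric nodes than starting with 5,000. An argument from competition for priming predicts the wrong direction. By day 5 the shares are alike, so transfer size can change the shape of a time course. His curves cannot reveal how much, because any change between days also includes the response's own progress.

The main thing he needs is a dose series of 5,000, 50,000 and 200,000 cells under one immunization, with each dose examined on both days. Confirming only the endpoint would leave the doubtful point untested. The day 3 comparison belongs in the nodes, as a small transfer puts too few cells into blood that early.

For every marker and day, he should then take the high-dose percentage minus the low-dose percentage and plot it with its confidence interval. The expected pattern is an α4β7 difference that begins above zero and shrinks toward it. He should not expect fewer precursors to favor follicular cells, since CXCR5+ and CXCR5+α4β7+ frequencies have no detectable dependence on dose.

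Faster departure after small transfers should not be assumed either. He can check by weighing terminal blood and computing, subset by subset, donor cells per gram divided by donor cells in the nodes. This relative egress is ordinarily similar across doses, although it is a proxy that also reflects survival and tissue entry. Following emigrating CXCR5+PD-1+ cells would require lymph, because blood may show none.

His final figure should use the fewest cells that provide sufficient events. If he keeps a large transfer for early blood, it needs a low-dose node control and a statement that the early phenotype depends on dose.

Support for these expectations is limited to one receptor and regimen, and neither the mechanism nor the consequences for germinal centers are settled. Any change of receptor, antigen amount, adjuvant or route calls for a fresh series.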